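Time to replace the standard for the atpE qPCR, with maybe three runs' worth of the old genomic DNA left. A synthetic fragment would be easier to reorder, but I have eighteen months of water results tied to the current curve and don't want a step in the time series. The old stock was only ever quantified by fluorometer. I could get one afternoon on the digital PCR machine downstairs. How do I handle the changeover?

Switch to the synthetic fragment, and use the digital PCR afternoon to measure both it and the old genomic stock with your atpE assay. Fluorometer values often overstate amplifiable copies, so any step will probably come from the old standard.

Order a linear double-stranded fragment matching your current strain, with 30 to 50 bases flanking each side of the amplicon. Dilute it in low-EDTA TE with about 10 ng/µL carrier, and freeze single-use aliquots in low-bind tubes. Open the concentrate well away from your setup area.

Check the dilutions by qPCR first, then run two dilutions of each standard in triplicate on the digital machine, aiming for roughly 200 to 2,000 copies/µL of reaction, with blanks. Reserve old DNA for this before anything else.

Spend the rest on two or three runs with both curves side by side, plus eight to ten archived extracts spanning your range. Look for efficiencies of 90 to 110%, within about five points of each other, and a constant offset. That offset is your conversion factor: rescale the historical results once, keeping the originals, or report new ones on the old scale if the figures are already issued. If the slopes differ, remake the dilutions before converting.

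Should the digital session fall through, the paired runs alone preserve continuity. Either way, aliquot a pooled extract for every future plate to bridge the next lot.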